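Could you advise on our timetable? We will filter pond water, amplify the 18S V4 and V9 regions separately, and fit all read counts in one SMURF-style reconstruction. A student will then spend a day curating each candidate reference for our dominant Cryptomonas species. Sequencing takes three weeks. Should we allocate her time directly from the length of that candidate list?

Your timetable rests on a fit that treats two different measurements as equally responsive. When quantities are wrongly tied together, the untied ones make up the difference. NMR spectroscopists meet this when they give free and bound protein the same signal decay rate, and the fit compensates by underestimating the amount bound.

Your tied quantities are an organism's contributions to V4 and V9, and the slack lies in the reference list. Should Cryptomonas amplify disproportionately in V9, references predicted to amplify only there may be added, along with near matches to erroneous reads. Your student could spend days on these.

Because joint reconstruction fits counts instead of intersecting lists, a substantial minority of bacterial species resolve better from one 16S region. I can only suspect the same for 18S, so schedule a comparison first. Run the entire community with V4, with V9 and with both, under the same settings. Keep every group assigned to your species, apportion each group's frequency equally among its references, and normalise to proportions p. Record exp(−Σ p ln p), the effective number of candidates, for each run. Then budget provisionally from the least ambiguous list, allowing time to check it against reads from both regions.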